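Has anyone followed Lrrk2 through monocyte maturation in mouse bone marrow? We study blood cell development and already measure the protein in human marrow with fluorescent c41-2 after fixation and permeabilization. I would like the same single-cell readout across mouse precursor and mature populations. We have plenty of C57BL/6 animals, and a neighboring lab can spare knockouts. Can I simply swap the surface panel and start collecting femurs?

You might collect all those femurs and see only background. Judging from cultured macrophages, mice have around a fifth of the LRRK2 that people do. That can be too little for flow cytometry to distinguish from a knockout, and a replacement antibody may do no better.

Build the experiment around JAX 012466 instead. These mice carry a BAC transgene that overexpresses normal mouse Lrrk2 under its native promoter, giving macrophages roughly human amounts. Take your neighbor's knockouts for every session, and include some transgene-negative littermates.

Set the antibody concentration on splenic CD11b-positive leukocytes, aiming for maximum separation between transgenics and knockouts. Failure to separate points to staining trouble, while flat littermates beside positive transgenics point to a detection limit. Next try one marrow run, because the evidence is sparse and may not extend to precursors. At every maturation stage, calculate transgenic median fluorescence minus knockout median fluorescence for that same stage.

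Extra Lrrk2 could itself affect development. State that you used an overexpression model, and check important differences by immunoblotting populations sorted from ordinary mice.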